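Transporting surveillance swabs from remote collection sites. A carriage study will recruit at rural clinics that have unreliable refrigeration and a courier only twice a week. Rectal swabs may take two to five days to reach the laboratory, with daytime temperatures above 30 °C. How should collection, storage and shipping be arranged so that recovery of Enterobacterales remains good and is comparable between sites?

Use flocked swabs in Cary-Blair medium, kept at 2 to 8 °C in cool boxes that don't depend on clinic power. Enterobacterales generally survive several days this way, whereas heat allows overgrowth that can hide minority resistant strains.

Give every site the same kit and training, require visible faecal staining, and recruit on the day of the courier's visit or the day before. Have the courier exchange ice packs at each visit, using long-range vaccine boxes tested for five days at local temperatures. Condition the packs and separate them from the tubes to prevent freezing. Ship triple packaged, as UN3373 where applicable, with a temperature logger in each box.

Record collection and plating times, and process on arrival. Inoculate plain MacConkey alongside the selective agar as an adequacy check, treating no growth as an invalid sample rather than a negative. If you use broth enrichment to improve sensitivity, use it for every site.

Before recruiting, hold swabs of stool spiked with low numbers of target organisms for zero, two and five days, both chilled and at 35 °C, to set acceptance limits. During the study, track delay, temperature and invalid rates by site, and account for them in the analysis. Where cooling fails, Cary-Blair kept in the shade is a reasonable fallback, but flag those samples for a sensitivity analysis.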